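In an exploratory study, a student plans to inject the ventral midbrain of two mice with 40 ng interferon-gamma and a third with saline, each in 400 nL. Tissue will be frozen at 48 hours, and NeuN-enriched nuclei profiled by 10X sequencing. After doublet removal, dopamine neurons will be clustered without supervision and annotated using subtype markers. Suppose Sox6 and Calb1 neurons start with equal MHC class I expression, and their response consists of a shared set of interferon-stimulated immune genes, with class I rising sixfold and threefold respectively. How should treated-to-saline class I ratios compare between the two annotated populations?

I'll start with what interferon-gamma might do besides raising class I. If it changed Sox6, Calb1 or their companion markers, treated neurons could be assigned to the wrong subtype, pulling the two ratios together. The mixing would need to be substantial: even swapping a fifth of each population would give about 5.4-fold and 3.6-fold, preserving the order. Here the response is stipulated to consist of shared immune genes, so the identity markers remain intact. Those immune genes could split a subtype into treated and saline clusters, but both would still carry its markers and receive the same annotation. I would compare by that annotation, leaving interferon-stimulated genes out of the clustering if necessary.

Next I think about freezing and homogenization, which release RNA from strongly responding glia. Some could enter droplets with neuronal nuclei and survive doublet removal. This would add a similar background to both subtypes and compress their difference, but it would have to rival or exceed the neurons' own class I signal to obscure the contrast. Sorting dilutes free RNA considerably, so I expect a small effect, which glial transcripts in the neuronal profiles would reveal.

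The NeuN antibody also selects among neurons, because staining varies in dopamine cells. That could change how many nuclei of each subtype are recovered. It would distort fold changes only if recovery within a subtype depended strongly on the class I response, and nothing here suggests that it does.

I therefore expect treated-to-saline class I ratios of about six in Sox6 neurons and about three in Calb1 neurons, making the Sox6 ratio roughly twice as large. Summing counts by mouse within each annotated subtype should recover that pattern, although the exact values will be approximate with a single saline animal.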